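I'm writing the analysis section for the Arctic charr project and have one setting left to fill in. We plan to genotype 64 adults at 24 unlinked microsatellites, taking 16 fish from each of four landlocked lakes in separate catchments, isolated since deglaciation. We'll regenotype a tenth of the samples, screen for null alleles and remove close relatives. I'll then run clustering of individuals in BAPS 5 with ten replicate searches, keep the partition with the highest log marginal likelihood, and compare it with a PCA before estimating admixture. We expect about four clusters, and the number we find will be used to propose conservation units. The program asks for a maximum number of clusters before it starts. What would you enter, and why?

BAPS treats that number as a ceiling and searches for the best partition at or below it. A generous value mostly costs computing time, which is trivial for 64 fish, whereas a tight one can force distinct groups together. If you entered four and got four, you could not tell whether the data or the setting had decided your conservation units.

Four is a sensible expectation, since long isolation in separate catchments should make the lakes easy to distinguish with 24 microsatellites. But Arctic charr often form reproductively separate morphs within a lake, and two or three in each would give eight to twelve groups. I don't expect that many, but the analysis should be free to find them. Ten replicate searches would not rescue a low ceiling, because all ten would share it.

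The opposite worry is that a high ceiling invites spurious clusters. The marginal likelihood already penalizes unnecessary groups, so BAPS has no reason to fill the available slots. Families, null alleles, genotyping errors and linked loci can still create false splits, but your design addresses each of these, and the PCA gives you a second view of any small cluster. Sixteen fish per lake may miss a rare or weakly differentiated morph, though no value of this setting would change that.

I would enter 20 for each of the ten searches. The exact figure is unimportant as long as it sits comfortably above any plausible answer, and I am confident that this one does. In the unlikely event that the best partition reaches or comes close to 20, raise the limit and rerun before interpreting it.

For the analysis section, you could write, "Individuals will be clustered in BAPS 5 using ten replicate searches with an upper bound of 20 clusters, allowing for structure within lakes. We will retain the partition with the highest log marginal likelihood and increase the bound if it is approached."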